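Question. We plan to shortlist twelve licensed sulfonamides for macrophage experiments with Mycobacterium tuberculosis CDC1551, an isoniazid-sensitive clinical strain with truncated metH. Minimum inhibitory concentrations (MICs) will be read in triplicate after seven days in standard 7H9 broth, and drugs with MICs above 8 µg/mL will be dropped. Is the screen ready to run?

Model answer. Candidates are being rejected in a simpler environment than the one where they must work. Any activity that depends on a missing cue will be underestimated. Overactive variants of the growth receptor ERBB4, for example, can look normal until cells spend a week without epidermal growth factor, possibly because deprivation favours cells relying on ERBB4.

The missing cue here is vitamin B12, which 7H9 lacks and host cells appear to supply. With MetH defective, CDC1551 depends on its backup methionine synthase, MetE. B12 represses MetE, trapping folate and sharply increasing sulfonamide susceptibility. The screen could therefore discard drugs that would work in macrophages.

Revise it to measure MICs without B12, with 1 µM B12, and with B12 plus 1 mM methionine, which tests for simple methionine starvation. Require growth in drug-free wells for every condition. Run a MetH-intact strain alongside to expose hits peculiar to CDC1551, and drop no drug on its B12-free MIC alone.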